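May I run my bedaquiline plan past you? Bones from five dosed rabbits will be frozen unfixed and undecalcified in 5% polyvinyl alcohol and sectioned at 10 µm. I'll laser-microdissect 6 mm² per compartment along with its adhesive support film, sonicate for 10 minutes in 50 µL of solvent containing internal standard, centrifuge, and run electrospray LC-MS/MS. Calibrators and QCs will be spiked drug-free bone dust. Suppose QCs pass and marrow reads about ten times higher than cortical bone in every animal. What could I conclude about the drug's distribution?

Let's compare the tubes. Our samples contain film and our calibrators don't, so passing QCs cannot exclude film effects. Adhesive could retain a drug this lipophilic or suppress its ionization. But both compartments bring the same 6 mm² of film, organic solvent disfavours retention, and a co-eluting internal standard, ideally isotope-labelled, tracks suppression. To create our result, the film would have to affect cortex about ten times more than marrow, which is implausible. Spiking blank tissue with and without film would check absolute accuracy.

Next, spiked dust may release drug more easily than dosed bone. We would need to leave about 90% of cortical drug behind to explain the whole gap. With sections only 10 µm thick, sonicated in roughly 800 times their volume of solvent, that is unlikely, and a second extraction would reveal a smaller shortfall.

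We can conclude that total bedaquiline per unit tissue volume is roughly tenfold higher in marrow than in cortical bone at this sampling time. That fits a lipophilic drug accumulating in fat and cells while entering mineralized matrix poorly. It doesn't establish a tenfold difference in free drug, or show that cortical exposure is too low to work.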